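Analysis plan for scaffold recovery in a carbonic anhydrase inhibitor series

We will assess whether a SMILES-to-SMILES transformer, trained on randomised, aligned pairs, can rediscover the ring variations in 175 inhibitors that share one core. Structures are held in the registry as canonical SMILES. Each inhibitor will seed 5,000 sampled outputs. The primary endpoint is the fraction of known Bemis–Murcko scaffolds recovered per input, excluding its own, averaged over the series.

Each inhibitor will be submitted with its core written first. We will enumerate shuffled SMILES and select one whose leading atoms match the core. Its opening core tokens will also be imposed during decoding, provided that substitution sites stay available.

Such models apparently retain early atoms and modify later ones, so registry strings beginning in a substituent could understate achievable recall severalfold. Because this behaviour is not widely established, a preliminary subset will compare core retention and recall across canonical, randomly rooted, core-first and forced-prefix inputs at equal budgets.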